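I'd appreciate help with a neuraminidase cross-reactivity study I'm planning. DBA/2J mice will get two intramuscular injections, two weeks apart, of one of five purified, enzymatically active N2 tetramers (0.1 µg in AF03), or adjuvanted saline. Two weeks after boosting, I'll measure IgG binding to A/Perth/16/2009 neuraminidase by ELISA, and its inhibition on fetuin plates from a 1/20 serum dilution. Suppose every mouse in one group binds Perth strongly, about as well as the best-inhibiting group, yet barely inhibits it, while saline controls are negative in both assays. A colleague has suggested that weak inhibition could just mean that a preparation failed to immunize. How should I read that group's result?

Your colleague's explanation makes a prediction that the ELISA already tests. A preparation that failed to immunize would leave sera resembling the saline controls in both assays. Here every mouse binds Perth about as well as the best-inhibiting group, with the same dose, adjuvant and schedule. Provided you are comparing titrations rather than saturated wells, a modest difference in antibody quantity is unlikely to explain a fall from strong inhibition to almost none at 1/20.

The saline comparison does leave one thing uncancelled, because those mice never saw recombinant protein. If the immunogens and coating antigen share a tag or tetramerization domain, some binding could be directed there. That would still demonstrate immunization, but it would overstate recognition of Perth itself. It would have to supply most of the signal to change the reading, which is less likely than real cross-binding, since N2 proteins share much of their surface and your immunogens are active and therefore substantially folded. If the constructs do share such parts, an unrelated protein carrying them makes a simple ELISA control.

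The two assays also ask different things of an antibody. ELISA counts binding to any accessible epitope, whereas inhibition on fetuin requires binding in or near the active site, or otherwise obstructing this bulky substrate. A few substitutions around that site can remove much of the inhibition while leaving plenty of binding elsewhere.

I would read this group as successfully immunized, with antibodies that cross-bind Perth but inhibit it poorly. The likeliest reason is an antigenic difference at the epitopes that matter for inhibition. Testing the sera against their own immunizing N2 would sharpen that conclusion, since strong homologous inhibition would show that they contain inhibitory antibodies that miss Perth. You don't need that test to reject failed immunization, though, and weak inhibition alone would not establish a lack of protection.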